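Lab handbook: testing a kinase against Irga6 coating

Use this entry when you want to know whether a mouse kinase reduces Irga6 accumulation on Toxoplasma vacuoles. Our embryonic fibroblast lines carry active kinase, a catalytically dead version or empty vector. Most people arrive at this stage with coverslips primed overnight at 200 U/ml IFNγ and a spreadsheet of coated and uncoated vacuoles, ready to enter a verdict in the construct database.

1. Prime control cells for 24 hours with 0, 0.1, 0.3, 1, 3, 30 and 200 U/ml, because routine priming can conceal inhibition.
2. Compare all three lines where coating is rising, including the lowest reliable dose. Expect roughly 0.3 U/ml, but trust your curve, since that figure has little supporting evidence.
3. Pick vacuoles by phase contrast and measure background-subtracted intensity at constant, unsaturated exposure, because heavily depleted vacuoles still count as coated.
4. Enter "no effect" only if intensities match across those doses, since high-dose counts leave the question open.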